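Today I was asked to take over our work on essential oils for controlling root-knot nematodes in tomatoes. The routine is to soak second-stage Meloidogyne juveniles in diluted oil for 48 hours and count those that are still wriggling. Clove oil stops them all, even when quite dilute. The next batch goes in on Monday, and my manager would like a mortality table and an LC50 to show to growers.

Wriggling counts only give me motility inhibition. Juvenile flukes can spend days motionless but alive at nearly a thousand times their motility IC50. I cannot transfer that figure to nematodes, but I cannot assume these worms are dead either, however little oil stops them.

On Monday's batch I will add an independent live/dead stain after the final count. Since the cuticle can exclude dyes, I must first check that it distinguishes untreated from heat-killed worms. I will calculate mortality as 100 × confirmed dead / examined and fit the LC50 to that. Until then, mortality stays "not determined".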